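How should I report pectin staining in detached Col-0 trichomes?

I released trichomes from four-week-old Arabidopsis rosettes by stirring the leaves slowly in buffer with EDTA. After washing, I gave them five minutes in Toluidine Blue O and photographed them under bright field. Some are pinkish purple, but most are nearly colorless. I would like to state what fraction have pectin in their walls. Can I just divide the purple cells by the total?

That fraction would probably be far too low. Stirred trichomes need about an hour in this dye, although five minutes is enough for ones vortexed with glass beads. The likely reason, still unproven, is that beads damage the wall and let dye in, while an undamaged wall admits it slowly.

Wash fresh trichomes into phosphate-buffered saline and transfer 20 µL with a cut tip. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O, a conventional starting concentration, and leave them for at least one hour in the dark. Rinse briefly if the background interferes, mount in buffer, and count pinkish purple, faint and clear cells separately. Purple indicates acidic polysaccharides, including pectin.

An hour works but is not an established minimum, so try 5, 30, 60 and 120 minutes and report the fraction once it stops rising. A vortexed aliquot will confirm that your dye works.

Also stain some cells with Ruthenium Red. If they turn red, pectin is present. Suspect loss only if both this stain and the long incubation are weak, and then confirm it chemically.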